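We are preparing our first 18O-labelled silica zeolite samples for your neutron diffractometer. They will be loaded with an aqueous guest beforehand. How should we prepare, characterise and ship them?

Ship them dry and load on site if you can, keeping a dry portion of each batch. Even hydrophobic, low-defect silica zeolites start exchanging framework oxygen with liquid water within hours at room temperature, so days in transit could cost a substantial part of your 18O. Use deuterated guest in D2O, since ordinary hydrogen gives a large incoherent background. If you must preload, use D2O with 18O enrichment matching the framework, as ordinary D2O also removes label.

Please check what you need the label for first. The scattering lengths of 18O and 16O differ by only a few percent, so detecting it takes high enrichment and very good data. For finding the guest, unlabelled zeolite with H/D contrast works better and costs less.

- Aim for 1 to 2 g per sample, to be confirmed against the can size, typically 6 to 8 mm vanadium. Rehearse everything on unlabelled material.
- Calcine off any template before labelling. Dry under vacuum at 150 to 200 °C overnight, exchange the silanols with D2O vapour (ideally 18O-matched) if they are plentiful, and dry again.
- Load under dry nitrogen and record the uptake by mass. Use vapour for volatile guests and minimal solution otherwise, since excess water adds background and gives ice peaks on cooling. Hydrophobic silica zeolites may take up little water, so check by TGA.
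- Run powder XRD before and after loading, and use IR to check for residual OH. Unchanged XRD doesn't show that the label survived. Measure 18O by SIMS or estimate it from Raman band shifts, both initially and on a small portion loaded, agitated and stored like the real samples, then dried. Include beam time in that trial.
- Use tightly sealed, nearly full vials inside heat-sealed foil bags, and write the gross mass on each so that we can spot leaks. Ship cool, but avoid freezing unless you've tested it.

If the trial shows label loss or guest escape, load just before measurement. Should the label have to survive a long run, use the 18O-matched D2O on site too.

Before dispatch, send us the full compositions, masses, safety data sheets and measurement temperatures, and wait for safety approval. The 18O is stable, so the guest normally determines the shipping classification. Samples will need radiological clearance before they can be returned.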